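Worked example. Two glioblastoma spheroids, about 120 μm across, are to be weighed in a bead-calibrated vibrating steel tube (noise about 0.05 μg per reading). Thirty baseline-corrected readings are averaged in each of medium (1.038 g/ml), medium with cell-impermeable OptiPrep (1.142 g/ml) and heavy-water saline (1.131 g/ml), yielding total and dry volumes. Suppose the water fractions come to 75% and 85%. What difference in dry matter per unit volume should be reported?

Taken at face value, the dry fractions are 25% and 15%, so one spheroid would hold about 1.7 times as much dry matter per unit volume. If that conclusion proved wrong despite good calibration and flat baselines, the likeliest culprit would be the subtraction of noisy weighings. Beads establish the scale of the response, but they do not show that such small differences can be resolved.

A 120 μm sphere has a volume of about 0.90 nl. The OptiPrep density step of 0.104 g/ml therefore changes its buoyant mass by about 0.094 μg. The heavy-water step of 0.093 g/ml acts only on the dry volume, roughly 0.18 nl, and gives just 0.017 μg. The entire contrast between 75% and 85% water amounts to about 0.008 μg.

Averaging thirty independent readings reduces the noise to 0.009 μg per fluid, or 0.013 μg for a difference between fluids. Total volume is then uncertain by about 14%, and dry volume by about 0.14 nl, which is nearly its whole value. Allowing for the shared medium reading, each water fraction has a standard error of roughly 14 percentage points, and their difference has one of roughly 20. Two identical spheroids would differ by ten points or more about 60% of the time. Any residual baseline drift would make this worse.

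No difference in dry matter per unit volume should be claimed. The nominal gap can be recorded as 10 ± 20 percentage points of dry volume (one standard error), which is unresolved and establishes neither a 1.7-fold difference nor equality. Reducing that error to two points would take about 3,000 readings per fluid, with negligible drift. The practical remedy is a much more sensitive resonator, or spheroids near 400 μm, whose 37-fold greater volume would bring the noise to about half a point.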